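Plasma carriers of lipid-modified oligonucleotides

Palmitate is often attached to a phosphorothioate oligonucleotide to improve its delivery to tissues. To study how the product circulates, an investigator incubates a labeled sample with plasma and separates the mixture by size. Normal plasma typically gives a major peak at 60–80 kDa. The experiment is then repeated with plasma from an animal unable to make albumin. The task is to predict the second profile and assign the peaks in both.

A sizing column reports the size of a complex, and several proteins share albumin's window. One is histidine-rich glycoprotein (HRG), which has low-nanomolar affinity for the oligonucleotide regardless of palmitate. An albumin-sized peak is therefore never proof of albumin binding, and loss of albumin need not send the conjugate to lipoproteins. Proceed as follows.

1. Determine dissociation constants for the conjugate and its lipid-free parent, for example by fluorescence polarization at 2 nM probe. Test HRG and transferrin in addition to albumin, HDL and LDL. An omitted carrier is silently assigned a share of zero.

2. Convert each affinity to a weight, w = C/Kd, where C is the molar concentration of sites. The fraction carried is approximately w/(1 + Σw). In round terms, albumin scores in the low thousands, HRG in the hundreds, and each lipoprotein in the tens. LDL binds tightly, but its particles are too few to compete well.

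3. Set the albumin term to zero and correct the others for measured compensation, which in knockout mice is often near twofold. Combine carriers that coelute. The usual prediction is a largely unmoved peak and a minor lipoprotein signal.

4. Verify the profile in unfractionated plasma, including free-probe and unconjugated controls. Titrate each plasma to compare overall affinity.

5. Establish identity by selectively depleting a candidate, then restoring it and checking that the peak recovers.

The last step is essential because the knockout behavior is sparsely documented and HRG's role remains unproven. The calculation is a rough equilibrium guide for trace concentrations. Therapeutic doses may saturate scarce proteins, and columns can lose short-lived complexes. Other species, other backbones and cholesterol conjugates need their own measurements.

Substitution also complicates activity experiments. Preserved potency in a knockout shows only that albumin can be replaced. Examine transport separately, including dependence on caveolin-1 and possibly FcRn.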